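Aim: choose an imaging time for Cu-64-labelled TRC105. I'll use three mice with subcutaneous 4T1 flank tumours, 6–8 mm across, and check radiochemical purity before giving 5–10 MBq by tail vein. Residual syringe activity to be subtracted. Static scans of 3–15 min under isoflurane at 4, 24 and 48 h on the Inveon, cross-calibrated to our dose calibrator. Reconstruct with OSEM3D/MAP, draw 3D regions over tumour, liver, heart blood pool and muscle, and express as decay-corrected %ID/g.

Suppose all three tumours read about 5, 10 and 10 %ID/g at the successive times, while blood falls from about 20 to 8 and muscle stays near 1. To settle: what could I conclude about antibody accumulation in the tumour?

The obvious reading is that antibody accumulates in the tumour over the first day, then holds at about 10 %ID/g through 48 h while the blood clears. Tumour-to-muscle rises from 5 to 10, and tumour-to-blood from 0.25 to about 1.25.

Could limited resolution produce that curve? The Inveon resolves roughly 1.5 mm, and Cu-64 has a short positron range, so these tumours are four to five resolution widths across. Whole-tumour means will read somewhat low, perhaps by 20–35% depending on how the regions are drawn. However, the same tumours are measured the same way each time, so most of that loss is shared across scans. Growth over the 20 h between the first two scans would improve recovery by only a few per cent, far short of a doubling.

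Spill-in would need a hot neighbour. Flank tumours lie against muscle at about 1 %ID/g, well away from the heart, and can be outlined clear of the liver. Blood within the tumour cannot explain the rise either. At a rough blood volume of 5–10%, it contributes 1–2 %ID/g early and under 1 late, so it slightly masks the accumulation. The heart region may also under-read, which makes the exact tumour-to-blood ratio approximate without altering its upward trend.

The straightforward reading holds. Labelled TRC105 builds up in the tumour, levels off by about 24 h and is retained to 48 h. This describes total uptake, without separating CD105 binding from passive antibody retention.

I will image at 24 h. Tumour uptake and contrast against muscle are already at their plateau, and with a 12.7 h half-life about 27% of the Cu-64 remains, against 7% at 48 h. Waiting another day would lower the blood background but cost nearly three-quarters of the counts.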